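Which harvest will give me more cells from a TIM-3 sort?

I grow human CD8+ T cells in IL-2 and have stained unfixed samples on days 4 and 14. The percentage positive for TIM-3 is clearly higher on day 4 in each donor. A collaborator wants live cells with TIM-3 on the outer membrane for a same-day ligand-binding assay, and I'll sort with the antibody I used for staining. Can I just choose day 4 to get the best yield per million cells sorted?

Yes, choose day 4. The time to worry about this sort of comparison is when someone uses it to say how much TIM-3 the cells contain. Late effectors can retain a large share internally, so the signal from intact cells may go down even as total protein goes up.

Your collaborator, however, wants TIM-3 on the outer membrane. That is the pool the sorting antibody labels and the ligand can reach, and you have already measured it. Permeabilized staining or a blot would not change your choice.

Run a normal sort. Stain on ice with titrated antibody, gate on live CD8+ singlets, and place the positive gate using a fluorescence-minus-one control. Estimate your yield as the number of live CD8+ cells loaded, multiplied by the positive fraction and by your sorter's usual recovery. Keep the collected cells cold and rerun a few to check purity.

As with any positive selection before a binding assay, make sure the sorting clone does not obstruct the ligand's binding site. Label the tube as surface TIM-3 positive and hand it over.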